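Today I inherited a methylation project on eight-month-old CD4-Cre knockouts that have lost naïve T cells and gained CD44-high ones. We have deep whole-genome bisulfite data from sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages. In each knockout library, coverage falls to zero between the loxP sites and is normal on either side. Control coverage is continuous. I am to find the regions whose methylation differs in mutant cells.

With this phenotype, I would worry about undeleted cells outgrowing disadvantaged mutants and filling the CD44-high gates. Such cells would contribute reads across the floxed interval, however, and those reads are absent from every knockout subset I am analyzing. These samples are mutant, so I can run the ordinary comparison. I will filter for coverage, compare each subset with its matching control using mice as replicates, and control the false discovery rate. The differences will describe mutant cells, though they could reflect either altered differentiation or a history of homeostatic expansion.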